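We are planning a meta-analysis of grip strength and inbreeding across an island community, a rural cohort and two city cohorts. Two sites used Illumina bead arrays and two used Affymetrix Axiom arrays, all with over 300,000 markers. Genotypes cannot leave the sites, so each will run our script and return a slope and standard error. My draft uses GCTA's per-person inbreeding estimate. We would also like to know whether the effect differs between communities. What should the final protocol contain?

Have every site use F_ROH, the proportion of the genome in long homozygous runs. GCTA's F_UNI could create a difference between communities by itself. Depression seems to arise largely from rare variants, making incidental common-SNP homozygosity a source of predictor error on either platform. The surviving share of the slope, around var(F_ROH)/var(F_UNI), may be high on the island and low in the cities. Pooling preserves that bias.

Each site should process every array and ancestry separately, using autosomal calls with no imputation or pruning. Discard SNPs rarer than 5%, and samples or SNPs under 97% complete. Specify PLINK runs of at least 1,500 kb and 50 SNPs, with 50-SNP windows permitting one heterozygote and five missing calls. Total kilobases divided by 3,000,000 gives F_ROH. Regress grip on it, adjusting for age, sex and at least ten principal components, and pool slopes by inverse variance.

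Experience elsewhere is inconsistent, so request both estimators' variances, separate slopes and a joint fit. Check that slope ratios track variance ratios and that F_ROH retains the association.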